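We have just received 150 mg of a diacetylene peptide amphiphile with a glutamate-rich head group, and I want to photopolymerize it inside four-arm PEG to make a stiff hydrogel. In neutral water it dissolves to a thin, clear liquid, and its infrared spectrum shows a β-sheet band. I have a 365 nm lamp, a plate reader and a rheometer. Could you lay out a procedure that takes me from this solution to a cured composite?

Most people would first add acid until the liquid gels, reasoning that tighter assembly must align the monomers. That can cost you much of your polymer. The reaction seems to depend on one particular packing geometry, and removing charge can strengthen assembly without delivering it. Your thin solution may already contain long, reactive fibers, so select conditions by the polymer they produce.

1. Dissolve a small portion at about 5 mM in water without added salt. Set one aliquot to pH 7, your default, and others to pH 5 and 9.
2. Irradiate them identically, reading spectra at intervals from 30 seconds to one hour. A successful sample may merely thicken.
3. Rank them by absorbance integrated from 400 to 700 nm. Also divide the absorbance at 640 nm by that at 530 nm, where a high value indicates ordered blue polymer. Both are relative measures. Do not rank by β-sheet signal or stiffness before curing.
4. Test smaller pH steps around the leader. This choice deserves the most care. If you can obtain analogues, try one more and one fewer charged residue too.
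5. Adjust amphiphile, PEG and cross-linker separately to the chosen pH. Mix to give 50 mM amphiphile in 10% PEG, with the cross-linker going in last. Try a positively charged linker, which can make gels with negative fibers several times stiffer.
6. Let the matrix set, cover it with mineral oil, and irradiate until your slowest sample's modulus levels off. Allow roughly 45 minutes with an intense lamp, but confirm the plateau.
7. Compare moduli before and after exposure at 0.1% strain and 1 Hz, including a nonpolymerizing control.
8. Measure again after a day in your working buffer. In saline, be prepared to keep only about a quarter of the stiffness.

The preference for pH 7 has little evidence behind it across sequences, and the packing explanation is an inference. Repeat the screen whenever the peptide, salts or lamp change.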